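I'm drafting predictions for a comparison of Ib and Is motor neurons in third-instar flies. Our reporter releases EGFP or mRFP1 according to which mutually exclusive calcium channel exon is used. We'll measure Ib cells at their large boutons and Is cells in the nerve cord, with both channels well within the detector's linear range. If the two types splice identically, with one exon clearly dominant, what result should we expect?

People often fear that large, bright boutons will saturate the detector, but your linear-range imaging rules that out.

Notice instead that your two groups differ in where you look as well as in what they are. Identical underlying behavior guarantees matching readings only if the observation points are equivalent, and that has to be established even for a marker that spreads freely.

For this kind of reporter they aren't equivalent. Motor terminals favor the dominant exon more heavily than somata do, although the reason remains unknown. So expect the same exon to lead in both groups, with a higher dominant-to-minor ratio in your Ib boutons. You could easily mistake that for Ib-specific splicing. I can't give you its size, and support for the pattern comes from a single gene.

Image both types in both compartments, keeping settings fixed, and compare Ib with Is only within a compartment. Make the opposite color assignment as well. Let R1 be red/green when the dominant exon is red, and R2 be green/red when it is green. Then sqrt(R1 × R2) is the molar dominant-to-minor ratio, and sqrt(R1/R2) is the relative detection efficiency of red. Calculate these separately for boutons and somata, and check that the efficiency is stable between cell types.

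With larvae as replicates, a rise in boutons under both assignments would tie the shift to the exon. A rise under one and a fall under the other would implicate color.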